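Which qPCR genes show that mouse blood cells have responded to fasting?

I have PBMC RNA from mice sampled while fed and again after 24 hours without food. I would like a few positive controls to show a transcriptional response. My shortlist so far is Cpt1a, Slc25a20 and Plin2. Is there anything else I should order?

Best answer: Order Srebf1, Insig1 and Scd1, and expect all three to decrease. Falling insulin represses the SREBP-1 lipid synthesis pathway, to which they belong.

Your shortlist contains PPARα targets that rise in fasting human PBMCs. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls, so a successful fast could look like a failure.

The evidence is limited and results vary between labs. Check in a few of your sample pairs that the replacement genes give fasted-to-fed ratios below one.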